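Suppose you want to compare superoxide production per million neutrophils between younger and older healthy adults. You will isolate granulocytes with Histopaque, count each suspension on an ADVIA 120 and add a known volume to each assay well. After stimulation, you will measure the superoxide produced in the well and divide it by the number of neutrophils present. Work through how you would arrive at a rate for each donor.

Question 1. What happens to the rate if you divide by the analyser's neutrophil count?

It comes out too high. Isolation weakens the neutrophils' peroxidase signal, so the instrument records some as monocytes. Those cells are still in the well but are missing from your denominator.

Question 2. Will the error cancel between age groups, or can a constant remove it?

You cannot rely on either. The proportion misclassified is uncertain, so you cannot assume it is equal across preparations. Unequal undercounting could create or conceal a difference between the groups.

Question 3. How should you calculate the rate?

Take the total leukocyte concentration from the ADVIA 120, since reassigning neutrophils as monocytes leaves it unchanged. Prepare a Pappenheim-stained cytospin from the same suspension and classify several hundred cells by their appearance, which is independent of peroxidase. Multiply the total, in millions per millilitre, by the slide's neutrophil fraction and by the millilitres added to the well. Divide the well's superoxide production by this number, and compare the age groups on those rates.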